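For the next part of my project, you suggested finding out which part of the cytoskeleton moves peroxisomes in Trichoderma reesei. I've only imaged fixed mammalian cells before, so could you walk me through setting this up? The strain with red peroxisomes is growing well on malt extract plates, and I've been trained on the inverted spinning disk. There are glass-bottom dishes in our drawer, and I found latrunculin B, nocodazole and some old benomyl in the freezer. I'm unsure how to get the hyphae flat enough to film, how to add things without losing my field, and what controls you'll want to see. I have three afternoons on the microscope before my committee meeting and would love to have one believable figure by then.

I'd film hyphae under an inverted agar block, testing benomyl first because microtubules are the likeliest tracks and nocodazole is unreliable in fungi.

Grow colonies on thin minimal agar for lower background. Place a 1 cm block from the margin face down on a drop of medium in your dish, and allow 30 minutes' recovery. Film at 100x, two frames per second, for one minute.

- First afternoon: practice, then try freshly dissolved benomyl (10 µg/ml) and latrunculin B (20 µM).
- Second and third: film ten hyphae per condition from independent cultures, before and 20 minutes after treatment, including matched DMSO controls.

Clamp the dish and pipette drug gently beside the block. If it penetrates poorly, mount blocks directly in drug. Latrunculin should swell tips, and benomyl should distort growth, though negative results need tubulin staining. If you fall back on nocodazole, clearing microtubules within minutes may take a few hundred micromolar. That varies between species and labs, so check a dose series by staining. Show kymographs alongside long runs per minute.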